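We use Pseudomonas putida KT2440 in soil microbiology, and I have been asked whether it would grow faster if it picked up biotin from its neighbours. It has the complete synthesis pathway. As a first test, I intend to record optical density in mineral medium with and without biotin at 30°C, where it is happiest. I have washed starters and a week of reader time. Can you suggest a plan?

Spend the week on several temperatures. A bacterium that makes its own vitamin may show no gain from supplementation at its optimum and still benefit elsewhere. For Staphylococcus aureus, 30°C is a useful place to look, but that is below its optimum, and for your organism it is the optimum. The evidence varies between labs and may not carry over to Pseudomonas, so let a pilot decide.

Run both conditions at, say, 20, 30 and 35°C. Strip trace biotin from the medium with streptavidin, dilute the washed cells to about OD600 0.0001, and try 4 nM biotin against none. If you have a synthesis mutant, confirm that it grows only at that added dose and not without it.

Give each plate lag + doubling time × log2(target OD/starting OD), using the slower culture's values. Take the slope of ln(blank-corrected OD) against time in exponential phase, and convert it to doubling time with ln2/slope. Repeat any promising comparison independently, and report each temperature separately along with the medium.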